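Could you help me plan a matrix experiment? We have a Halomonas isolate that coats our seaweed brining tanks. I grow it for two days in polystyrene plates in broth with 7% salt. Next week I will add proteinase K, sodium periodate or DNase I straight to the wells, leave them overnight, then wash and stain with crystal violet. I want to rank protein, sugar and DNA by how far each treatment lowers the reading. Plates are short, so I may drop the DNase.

Keep the DNase, and plan for readings that rise as well as fall. Absorbance is roughly the biomass retained multiplied by the dye bound per unit of biomass. Protease and periodate can both darken an established biofilm, possibly by loosening cells that stay attached and then take up more dye. Meanwhile, DNA may be the scaffold even at two days, and DNase can reduce staining in salty spent medium. The evidence is narrow and comes from lactic acid bacteria. Many other biofilms do disperse with protease or periodate, so establish your isolate's pattern as follows.

1. Extract matrix from density-matched biofilm and planktonic cells with cation exchange resin. Compare fluorescence near 280 nm excitation and 370 nm emission. Similar signals hint at ordinary surface protein, so protease may release little.

2. Run a growth time course, and stain spare wells when you add the reagents. If the film is still accumulating, overnight treatment tests development as well as removal.

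3. Give each reagent a control containing its complete buffer, and prepare cell-free blanks for both. Check the protease stock for SDS, which can bind crystal violet.

4. Photograph the stained wells before dissolving the dye. Wider coverage can reveal rearrangement.

5. Calculate R = (treated absorbance − its blank) / (buffer control absorbance − its blank), and use a two-sided test.

An R below one supports a role for the target in retaining or building biomass. An R near one is inconclusive until you show that the reagent works in your spent broth. An R above one proves neither growth nor absence of the target, so count attached cells in parallel wells. Extra stain with equal or fewer cells points to altered dye binding, while more cells points to growth or better retention during washing.

Report these findings for each reagent. Ranking the drops would assume that dye binding never changed.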